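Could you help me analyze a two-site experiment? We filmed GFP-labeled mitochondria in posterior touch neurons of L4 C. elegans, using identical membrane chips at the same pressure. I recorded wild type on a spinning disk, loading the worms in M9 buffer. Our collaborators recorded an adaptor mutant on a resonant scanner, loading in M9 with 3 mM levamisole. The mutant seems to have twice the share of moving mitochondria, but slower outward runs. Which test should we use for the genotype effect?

In these neurons, 3 mM levamisole roughly doubles the fraction of mitochondria that move, even inside a membrane chip. Anterograde speed also runs about a quarter lower than without the drug. Your loading buffers could therefore produce the entire phenotype, and no test on these movies can separate drug from genotype.

1. Record both strains on one microscope, in plain M9, at the same stage and pressure. This comparison matters most.
2. Add wild type with levamisole in the chip and with levamisole on agarose. If those groups agree and differ from untreated wild type, the drug explains the shift.
3. Fix the axonal region, movie length, and movement threshold, and confirm that faint moving mitochondria are equally visible.
4. Divide moving by total mitochondria for each worm, starting with about 15 worms per group. Use analysis of variance with corrected pairwise tests.
5. Report speed separately by direction, and never pool treated with untreated recordings.

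The evidence for these effect sizes is narrow, so let your own controls establish the size in your chip.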